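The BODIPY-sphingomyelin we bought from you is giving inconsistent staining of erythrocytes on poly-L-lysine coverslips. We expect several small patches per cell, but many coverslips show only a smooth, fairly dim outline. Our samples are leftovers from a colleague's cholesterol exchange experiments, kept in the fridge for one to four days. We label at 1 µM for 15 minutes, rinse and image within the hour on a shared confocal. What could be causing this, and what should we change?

The likeliest cause is the history of your cells. These patches depend on membrane cholesterol and change during cold storage, so leftovers from exchange experiments may well stain smoothly. Stain fresh, untreated cells alongside the leftovers using the same labelling mix. If only the fresh cells show patches, switch to same-day blood.

If fresh cells also vary between coverslips, look at the coating, because patch numbers depend on how far cells spread. Try 0.01% poly-L-lysine for 30 minutes, rinse well, and keep the settling time and temperature constant.

If everything is dim, suspect probe delivery. Your 1 µM for 15 minutes is reasonable, but prepare it fresh from a fully dissolved stock, ideally with equimolar fatty-acid-free BSA. Rinse without BSA or serum, since excess albumin pulls the probe back out, and aim to image within 20 minutes.

On the confocal, focus on the flat face of the cell, as an equatorial section can show only a ring even when patches are present. Reload your own saved settings each session, find cells by transmitted light and keep the 488 nm power low.

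If fresh cells remain dim, try an unused aliquot at 0.5, 1 and 2 µM, then send us the lot number and a few images so we can investigate the reagent.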